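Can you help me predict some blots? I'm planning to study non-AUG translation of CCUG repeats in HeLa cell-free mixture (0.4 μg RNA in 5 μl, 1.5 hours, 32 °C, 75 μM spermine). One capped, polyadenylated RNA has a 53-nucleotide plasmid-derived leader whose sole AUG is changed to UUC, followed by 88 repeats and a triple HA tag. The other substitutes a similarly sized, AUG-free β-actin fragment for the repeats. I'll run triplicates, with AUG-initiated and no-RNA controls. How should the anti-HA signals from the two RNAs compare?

The 88 repeats span 352 nucleotides and encode about 117 residues. Every frame reads as repeating Leu-Pro-Ala-Cys without a stop, giving roughly 15 kDa with the triple HA tag. Each repeat also contains a CUG, so about 29 near-cognate codons lie in the tagged frame. Their context is poor, but their number, together with hairpins that slow scanning, should favour initiation either within the repeats or just upstream.

One risk is that the reaction saturates or runs down, concealing a difference. For a transcript of roughly 600 nucleotides, 0.4 μg is about 2 pmol, or 0.4 μM. This is probably comparable to the ribosome concentration and may saturate cap-binding factors, but both RNAs face the same limit, and start selection still determines the tagged yield. At roughly one residue per second, a chain takes two to three minutes, so even a lysate that fades well before 90 minutes allows many rounds. One product per hundred RNAs would give about 0.3 ng, within reach of a sensitive anti-HA blot.

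A second risk is that the control also initiates without AUG. The shared leader and actin fragment can contain near-cognate codons, and polyamines can relax start selection. However, 75 μM spermine supplies about 0.3 mM of charge, against roughly 0.25 mM phosphate in the added RNA and much more in lysate RNA and nucleotides. Most should be bound, making wholesale loss of fidelity unlikely. To match the repeats, the control would need a fairly efficient start in the HA frame with no intervening stop. That is possible, but weak initiation is likelier.

The repeat RNA should therefore give clearly more anti-HA signal, as a band or cluster around 15–20 kDa, possibly migrating anomalously because of its proline and cysteine content. The actin RNA should give a faint or undetectable product, the AUG control should be strongest, and the no-RNA lane should show only lysate background.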